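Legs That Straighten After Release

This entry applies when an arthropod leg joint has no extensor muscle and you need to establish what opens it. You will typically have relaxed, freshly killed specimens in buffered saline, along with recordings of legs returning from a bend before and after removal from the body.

1. Inspect the coxa. A narrow one may confine hemolymph, letting flexion build pressure that mimics a spring.
2. Remove it and repeat the same bend. Sudden slowing implicates confined fluid.
3. Halve both segments adjoining one joint, leaving them open so that pressure escapes. Only now does rapid extension support elasticity.
4. If extension persists, cut just the ventral membrane, because failure afterward implicates it as the spring.
5. Treat conclusions as provisional, since validation is scant and cuts damage tissue. Confirm with torque-angle measurements at set pressures.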